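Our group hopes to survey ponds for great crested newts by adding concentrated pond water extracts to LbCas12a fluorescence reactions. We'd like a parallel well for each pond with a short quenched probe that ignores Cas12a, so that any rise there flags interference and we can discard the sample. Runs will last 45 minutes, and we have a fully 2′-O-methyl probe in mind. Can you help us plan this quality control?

That probe could make you discard the very ponds that hold newts. Their DNA activates LbCas12a, which can cut a fully 2′-O-methyl strand, so a true positive would trip your interference flag. An all-phosphorothioate probe is vulnerable too.

Build the probe with locked nucleic acid (LNA) in every position. This fully protects short strands from LbCas12a in clean reactions, making it the best first choice for pond extracts. Those are dirtier, however, and labs have reached different results with these modifications, so validate it in your own material.

Take extract from a pond without newts and divide it in two, spiking one half with synthetic newt target. Test both halves with the LNA probe and, separately, with plain DNA for two hours. The spike should drive up the DNA signal while leaving the LNA signal level with its unspiked partner. Repeat with peaty and silty water if your survey includes them.

Buy the all-LNA probe, and start applying your discard rule once it passes that test.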